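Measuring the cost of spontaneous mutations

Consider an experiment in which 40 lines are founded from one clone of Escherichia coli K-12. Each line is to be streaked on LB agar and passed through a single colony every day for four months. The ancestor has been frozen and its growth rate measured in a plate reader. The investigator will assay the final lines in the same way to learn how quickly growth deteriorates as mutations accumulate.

The customary transfer is to touch a random colony with a toothpick, but this samples only one region and so imposes selection. The starved center is thought to favor stress survival, and the rim rapid growth. Repeated center picking yields slower, hardier lines and exaggerates the decline, whereas rim picking understates it. The size of this bias across strains and media is unknown, although parallel lines sampled each way can reveal it.

The remedy is to propagate from the whole colony.

1. Mark each plate before inoculation, and choose the isolated colony nearest the mark.
2. At a fixed age, lift all of it, including the rim, without touching its neighbors.
3. Vortex it in 1 mL of sterile phosphate-buffered saline until no clumps remain.
4. Promptly plate a dilution shown by a pilot to give well-separated colonies.
5. Periodically count viable cells per colony, N, by dilution plating. Express the decline per generation, allowing about log₂N generations per transfer.

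Mixing gives every viable cell an equal chance of founding the next colony. Some selection remains, because faster mutants still multiply more as the colony grows.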